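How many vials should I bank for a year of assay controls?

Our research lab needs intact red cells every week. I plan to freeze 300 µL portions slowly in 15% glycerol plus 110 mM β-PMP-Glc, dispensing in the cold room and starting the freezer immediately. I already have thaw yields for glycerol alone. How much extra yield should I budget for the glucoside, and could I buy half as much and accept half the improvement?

Don't budget any improvement with that workflow. Without a brief warm exposure before freezing, this additive can cost you 10–20 percentage points relative to glycerol alone. Expect roughly a fifth of the cells to survive cold handling, against about half after 5–10 minutes at room temperature. That changes your vial count more than twofold.

Half the dose is a false economy too, as 55 mM can push recovery below the glycerol baseline. Get your planning figure from a pilot:

1. Mix at room temperature and allow 10 minutes before cooling. Work in small, staggered batches so that no vial drifts toward half an hour, when protection is already declining.
2. Include warm and cold holds of 0, 5, 10 and 30 minutes, pairing each with glycerol alone. Try concentrations on either side of 110 mM, remembering that excess can also hurt.
3. Seed ice at −5°C and wait five minutes. Ramp at 1°C/min to −40 or −50°C before moving to −80°C. An earlier move speeds freezing and favors the control. Thaw spare vials just before the move to learn when losses occur.
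4. Thaw at 37°C. The intact fraction is 1 − (1 − H) × S/T, where H is hematocrit as a fraction, S is supernatant hemoglobin and T is total hemoglobin.
5. Pick the condition with the best thawed yield and acceptable methemoglobin. Neither low hemolysis before freezing nor good ice inhibition can make that choice for you.

Divide your weekly cell requirement by the product of cells per vial and intact fraction. Round up, multiply by the number of weeks and add a reserve.

The timing guidance rests on one laboratory's work with this compound and does not cover glycerol removal. Measure washing losses separately, and repeat the pilot if you change the fill volume.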